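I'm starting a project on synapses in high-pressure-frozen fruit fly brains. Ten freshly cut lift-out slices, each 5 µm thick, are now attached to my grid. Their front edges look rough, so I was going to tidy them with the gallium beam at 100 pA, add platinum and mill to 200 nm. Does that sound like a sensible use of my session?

A freshly cut slice has an unprotected top, and that is where the polishing beam enters. Its irregularities probably become grooves in the front, even at 100 pA, leaving an uneven coating and streaked lamellae.

Start instead by giving the tops about 20 seconds of organometallic platinum. Then polish the fronts through it, for which 1 nA is sufficient, and coat them for about 60 seconds. Not every lab sees a benefit, so thin one slice first and look by cryo-TEM for an intact platinum rim and even thickness.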